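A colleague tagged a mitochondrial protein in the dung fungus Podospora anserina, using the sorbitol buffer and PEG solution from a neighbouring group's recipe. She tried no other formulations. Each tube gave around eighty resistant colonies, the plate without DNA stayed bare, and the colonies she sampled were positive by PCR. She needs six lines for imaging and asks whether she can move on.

Go ahead with these lines and keep the recipe. A borrowed buffer becomes suspect when an untried fungus yields few or no transformants, because the wrong sugar can almost abolish transformation while leaving protoplasts able to regenerate. Comparing sugars across PEG concentrations is then worthwhile. Here, eighty colonies per tube, backed by PCR and a clean control, show that sorbitol works. Pick a few more than the six required, subculture them to establish stability, and compare their fluorescence with the untransformed parent before imaging.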